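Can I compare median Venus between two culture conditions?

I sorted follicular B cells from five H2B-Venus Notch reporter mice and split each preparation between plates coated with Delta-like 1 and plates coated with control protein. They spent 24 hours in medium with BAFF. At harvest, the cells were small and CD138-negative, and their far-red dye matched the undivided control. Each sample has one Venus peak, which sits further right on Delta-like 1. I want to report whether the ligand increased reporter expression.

Yes, a paired comparison of medians suits these data.

Venus becomes hard to interpret when B cells divide and move toward the plasma cell state. Division dilutes it, and even within one generation the more differentiated cells are more often dim. Marginal zone preparations add a large dim subset that still expresses Notch targets. Your cells, however, are resting follicular cells, which retain the reporter. They have neither divided nor acquired CD138, and a median describes their single peak well.

You can use the ordinary workflow.

1. Gate live single B cells identically in all samples. Use the same detector settings and compensation, and confirm that the Venus peaks are on scale.
2. Take the median Venus intensity of the whole gated population in each well. You do not need to cut a single shifting peak into positive and negative fractions.
3. Subtract the median of similarly cultured reporter-negative follicular cells to remove autofluorescence.
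4. Average any replicate wells, leaving one value per condition for each mouse.
5. Divide each mouse's Delta-like 1 value by its control value. If the controls lie close to background, report differences instead, since the ratios will be unstable.
6. Plot all five pairs. For ratios, give the geometric mean with a confidence interval, and use a paired t test on the log intensities if you want a test. The mouse is the unit of replication.
7. Show a representative histogram overlay along with viability in both conditions.

A consistent increase means that the ligand raised reporter accumulation during the culture. Because the protein is long-lived, describe the result as accumulated expression over that period. To confirm that the increase requires Notch cleavage, include the usual gamma-secretase inhibitor and vehicle controls in your next run.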